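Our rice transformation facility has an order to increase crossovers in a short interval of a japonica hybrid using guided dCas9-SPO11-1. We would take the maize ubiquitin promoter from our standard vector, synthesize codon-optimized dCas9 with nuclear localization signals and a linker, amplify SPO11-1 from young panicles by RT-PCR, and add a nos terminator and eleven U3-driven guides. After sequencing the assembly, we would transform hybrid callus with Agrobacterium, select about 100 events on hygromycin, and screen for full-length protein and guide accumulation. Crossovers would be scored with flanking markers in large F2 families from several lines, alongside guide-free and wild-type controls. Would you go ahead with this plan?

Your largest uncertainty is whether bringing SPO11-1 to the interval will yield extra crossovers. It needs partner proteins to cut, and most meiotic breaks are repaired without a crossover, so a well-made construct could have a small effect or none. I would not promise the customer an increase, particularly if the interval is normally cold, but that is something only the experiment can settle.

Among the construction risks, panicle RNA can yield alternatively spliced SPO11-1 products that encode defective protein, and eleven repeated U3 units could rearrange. Sequencing can expose those faults, but what would show that a correctly assembled fusion works? Protein and guide screens report only presence, and native SPO11-1 will keep the hybrid fertile regardless. Unchanged recombination could then mean either a resistant interval or an inactive enzyme. A plant lacking its own SPO11-1 would help separate the two.

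There is also a hazard that only came to light by trying such constructs, since no principle predicts it. Rice SPO11-1 cDNA fused to dCas9 under this promoter can leave spo11-1 mutants sterile, whereas the intron-containing gene can restore fertility. The cause is unsettled, and the limited evidence is mixed between laboratories, so it needs checking in your hands.

I would therefore replace the RT-PCR product with genomic SPO11-1 and hold the hundred hybrid events until it passes a rescue test. Transform callus from a heterozygote's seeds, identify homozygous mutant regenerants, and score seed set against dCas9 alone. If fertility returns, continue with your planned screens and F2 comparisons.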